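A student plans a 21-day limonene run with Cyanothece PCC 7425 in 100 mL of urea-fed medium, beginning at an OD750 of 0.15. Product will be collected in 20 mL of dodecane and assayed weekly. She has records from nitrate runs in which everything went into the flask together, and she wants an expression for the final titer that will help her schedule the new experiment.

Limonene accumulates in the solvent as cells make it, so each day contributes approximately q × X, where X is biomass per liter and q is daily output per unit biomass. Assume efficient capture once dodecane is present.

With addition at inoculation, call the sum over days 0–3 E and the sum over days 3–21 L. The titer is E + L. Addition at 72 hours forfeits E but gives a new later sum, D. Waiting wins whenever D − L exceeds E.

On nitrate, dodecane hardly slows this strain, so D is close to L and waiting offers no established advantage. On urea, it inhibits the dilute starting population, depressing L across eighteen days. Meanwhile, E represents few cells working briefly and is probably small. She should therefore add her 20 mL on day three.

This argument does not identify the best day, and few timings have been examined. She can check both schedules in triplicate alongside solvent-free growth controls, repeating that check for any new medium. Each titer is (overlay concentration × remaining overlay volume + limonene previously sampled) ÷ 0.100 L.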